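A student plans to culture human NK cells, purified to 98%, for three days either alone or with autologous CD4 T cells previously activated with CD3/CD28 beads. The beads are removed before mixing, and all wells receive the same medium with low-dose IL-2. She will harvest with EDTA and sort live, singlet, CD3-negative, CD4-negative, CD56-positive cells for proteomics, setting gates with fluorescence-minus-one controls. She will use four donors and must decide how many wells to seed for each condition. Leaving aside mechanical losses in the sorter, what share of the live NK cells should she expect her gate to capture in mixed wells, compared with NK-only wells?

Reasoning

In NK-only wells, nearly all live NK cells should pass the gate. In mixed wells, some will bind activated T cells and could be rejected as doublets, although EDTA and pipetting should separate most pairs. The beads have been removed, and CD56 should persist in IL-2, so neither is a likely source of loss.

Separated cells may still carry traces of contact, however. NK cells can take membrane and surface proteins from their partners, and three days among activated CD4 T cells gives ample opportunity to acquire CD4 and possibly some CD3. Activated human NK cells can also express CD4 themselves. A fluorescence-minus-one control places the boundary at the edge of background, so even a dimly positive NK cell would be discarded. The excluded cells would tend to be those that interacted most with T cells, biasing the proteome as well as reducing yield.

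She should therefore expect a smaller captured share in mixed wells, possibly much smaller. The direction is likely, but the size cannot be calculated from these details and may vary by donor.

Before fixing well numbers, she should run one small coculture and measure how many CD56-positive singlets fall into the dim CD4 or CD3 region. For the sort, she should drop the CD4-negative requirement and exclude T cells by their bright CD3 staining. That should bring capture closer to the NK-only level, and the pilot yield under this gate should determine how many wells to seed.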